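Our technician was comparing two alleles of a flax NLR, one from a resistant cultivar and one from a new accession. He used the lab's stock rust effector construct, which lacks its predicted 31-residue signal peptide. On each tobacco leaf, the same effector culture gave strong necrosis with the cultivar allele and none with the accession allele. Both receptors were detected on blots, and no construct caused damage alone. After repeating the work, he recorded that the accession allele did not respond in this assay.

His entry is sound, and he can proceed with the allele comparison. Removing a long predicted signal peptide is a worry when an untested effector gives little or no response. In that situation, the cut may have taken away residues that keep the protein stable or recognisable, and the full coding sequence should be tested together with graded deletions.

Here, the very same effector culture triggers necrosis with the cultivar allele on the same leaves. The trimmed protein is therefore being made in a form that can be recognised. What changes between the living and dead patches is the receptor, so rebuilding the effector is unnecessary for the conclusion he drew.

The routine checks also support him. The blots show that the accession receptor is present, and the single-construct patches show that the necrosis needs both partners. He should keep his wording, which limits the finding to this assay, and continue using the stock construct with the cultivar allele as his positive control. Comparing the two receptor sequences is a sensible next step.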